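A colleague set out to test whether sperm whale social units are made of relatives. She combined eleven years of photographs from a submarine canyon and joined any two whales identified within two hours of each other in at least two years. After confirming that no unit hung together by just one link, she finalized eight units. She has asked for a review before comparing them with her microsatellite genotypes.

The list is premature. Links only accumulate, so gradually merging units, or matrilines often apart, can become multiply connected, pass her check and dilute within-unit relatedness. For each well-observed year, she should calculate half-weight indices: twice a pair's days clustered together, divided by their summed identification days. Where network modularity exceeds roughly 0.3, she should tabulate the subsets' days together and apart across years. A sustained rise to near-constant company calls for separate units with a dated merger, while fluctuation calls for one unit with labelled modules. No validated cutoff distinguishes these, so she should test kinship both pooled and split.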